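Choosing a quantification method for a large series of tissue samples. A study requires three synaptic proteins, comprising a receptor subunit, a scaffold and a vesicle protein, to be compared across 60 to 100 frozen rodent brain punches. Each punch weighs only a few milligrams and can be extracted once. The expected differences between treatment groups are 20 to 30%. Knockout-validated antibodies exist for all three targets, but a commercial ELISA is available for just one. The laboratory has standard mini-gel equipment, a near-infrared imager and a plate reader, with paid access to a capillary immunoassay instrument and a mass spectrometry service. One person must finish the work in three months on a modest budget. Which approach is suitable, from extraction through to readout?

I would use multiplexed near-infrared westerns, which are affordable and manageable at roughly 12 to 20 fifteen-well gels for duplicates.

Sonicate each punch in about 20 µl per mg of 1% SDS, 50 mM Tris and protease inhibitors to recover the postsynaptic density. Measure by BCA and freeze aliquots. Avoid boiling, which can aggregate receptors.

Establish each target's linear range with pooled lysate, then load around 5 to 10 µg. Balance groups across gels, include the pool on each, normalize to total protein and separate targets by size and channel. Aim for replicate variation below 15%.

Dot blots are faster if knockout lysate gives negligible signal. Pay for capillary immunoassay if material or precision falls short, and reserve targeted mass spectrometry for a longer target list.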